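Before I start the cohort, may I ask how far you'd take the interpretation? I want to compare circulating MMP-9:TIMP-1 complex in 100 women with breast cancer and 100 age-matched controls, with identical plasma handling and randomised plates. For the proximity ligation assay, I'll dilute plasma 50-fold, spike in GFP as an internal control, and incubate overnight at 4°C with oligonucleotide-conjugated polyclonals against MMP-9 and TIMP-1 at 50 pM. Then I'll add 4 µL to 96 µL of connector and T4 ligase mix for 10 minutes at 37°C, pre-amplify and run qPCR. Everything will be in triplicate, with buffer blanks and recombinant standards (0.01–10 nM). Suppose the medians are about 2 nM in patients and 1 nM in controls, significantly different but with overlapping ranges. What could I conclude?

A false result with satisfactory blanks, standards and GFP would most plausibly arise from uncomplexed protein, since those controls do not test either partner alone. Signal, however, requires two different probes to be held together. Free MMP-9 or TIMP-1 should bind only its own probe, and the proteins are unrelated, making substantial cross-reactivity unlikely. Chance ligation is suppressed by the 25-fold dilution to 2 pM probe and is measured by the blanks. To create this difference, such signal would have to mimic an extra 1 nM of complex specifically in patients. That is improbable, and single-protein wells would readily confirm it.

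Free TIMP-1 could also compete for its probe. After 50-fold dilution, it would be at roughly 0.1 nM, so some suppression is possible, but higher TIMP-1 in patients would tend to shrink the difference.

The supported conclusion is that median plasma MMP-9:TIMP-1 complex is about twice as high in these patients as in age-matched controls, with concentrations expressed against the recombinant standard. The overlap means that the result does not establish a useful individual diagnostic test, which would require ROC analysis and independent validation including benign and inflammatory conditions. It also does not establish tumour origin, MMP-9 activity, causation or prognosis.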